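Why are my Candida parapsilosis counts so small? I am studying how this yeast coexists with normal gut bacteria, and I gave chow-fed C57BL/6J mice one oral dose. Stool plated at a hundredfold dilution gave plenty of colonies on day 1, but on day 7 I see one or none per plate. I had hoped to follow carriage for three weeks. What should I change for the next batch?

Such counts arise when the inoculum passes through, leaving few yeast or none, and dilution hides the difference. Antibiotics would disrupt the coexistence you are studying. Untreated mice given 10⁸ C. glabrata cells can retain about 10³ CFU/g of cecum for three weeks, but that evidence comes from one facility, and elsewhere clearance can take only days, for unknown reasons.

Pilot your species on plain water across several cages, with saline controls. Plate undiluted stool homogenate throughout and cecum on day 21. Report the detection limit and fraction positive, look for a late plateau, and accept that clearance may be real.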